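A pharmacologist who sees no change in the messenger cAMP would naturally assume that the receptor under test is inactive. Yet some receptors drive one pathway that raises cAMP and another that lowers it. Blocking each in turn exposes the other.

Similarly, a stunted fungus can partly recover while its shape score stays flat. Its pellets become rounder but more ragged, and the formula sets one change against the other. In both cases, merging parts that behave differently conceals a real response.

**Exercise**

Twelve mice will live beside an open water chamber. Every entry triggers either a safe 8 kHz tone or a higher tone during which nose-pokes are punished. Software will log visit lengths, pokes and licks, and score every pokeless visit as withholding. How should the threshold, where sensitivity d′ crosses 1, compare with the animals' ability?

**Solution**

Expect it to make them look worse than they are. Like the pathways or shape measures, two things enter one number: drinking attempts, and brief visits that probably have another purpose. Here the second dilutes the first instead of opposing it. Withholding rises for both tones, inflating false alarms. If a fifth of visits are unengaged, an unbiased mouse's d′ of 1 reads as about 0.8, so the threshold is overestimated.

Find the brief, pokeless peak in a histogram of safe-visit durations. Set one cutoff covering it, and exclude shorter visits whatever the tone or response. Report both filtered and unfiltered thresholds, because the filter also discards some real escapes from the punished tone.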